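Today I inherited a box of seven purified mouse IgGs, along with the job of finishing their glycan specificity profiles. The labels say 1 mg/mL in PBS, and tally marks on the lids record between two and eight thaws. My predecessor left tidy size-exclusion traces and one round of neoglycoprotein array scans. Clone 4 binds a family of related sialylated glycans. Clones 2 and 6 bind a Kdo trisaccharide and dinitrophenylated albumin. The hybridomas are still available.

My first instinct is to trust those traces and write up three binders. But freezing in bare PBS can give IgG new binding without visibly altering its chromatogram, and the two spots favored by clones 2 and 6 are typical places for that to show. I will set both clones aside, knowing that either might be real. Clone 4 is more believable because its targets share a structure.

Adding protectant to these tubes cannot be counted on to undo anything, so I need new preparations. I will keep acid elution short, run preparative size exclusion, measure concentration, and hold back some unfrozen material. The rest gets one part 1 M trehalose to four parts antibody before it ever sees the freezer, giving 0.2 M trehalose and 80% of the starting concentration. Each small aliquot goes to −80 °C and is thawed once.

An anti-protein IgG will get identical treatment. My quality test will be whether it and the clones leave those telltale spots dark. Surviving hits, including clone 4, then need an independent binding assay.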